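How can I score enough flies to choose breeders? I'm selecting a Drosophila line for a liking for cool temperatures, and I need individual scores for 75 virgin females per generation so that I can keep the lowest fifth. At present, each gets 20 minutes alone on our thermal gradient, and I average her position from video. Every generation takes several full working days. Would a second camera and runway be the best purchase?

First try one temperature reading where each female sits after three minutes. Lone flies have generally settled by then, so longer filming adds little. Preference also climbs through the day, so your all-day queue favors morning flies as breeders.

With 90 seconds of handling, about 26 females fit into two hours. Use the same slot on three afternoons.

Support for this timing is limited, so compare 3, 10 and 20 minutes on about a dozen flies each. Make sure your coolest scorers aren't simply immobilized by cold.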